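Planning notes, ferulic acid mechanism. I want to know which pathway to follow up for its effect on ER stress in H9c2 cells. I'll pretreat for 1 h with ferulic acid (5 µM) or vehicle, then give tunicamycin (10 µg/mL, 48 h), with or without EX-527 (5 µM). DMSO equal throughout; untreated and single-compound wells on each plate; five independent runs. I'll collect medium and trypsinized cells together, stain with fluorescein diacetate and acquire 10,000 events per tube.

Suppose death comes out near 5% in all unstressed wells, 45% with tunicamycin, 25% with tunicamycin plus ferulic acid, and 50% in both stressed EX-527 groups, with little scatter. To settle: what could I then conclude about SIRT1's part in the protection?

The key comparison is ferulic acid's benefit with and without the inhibitor: 20 percentage points without EX-527 and none with it. Solvent and handling are matched, so the question is what else EX-527 changes.

It could add enough toxicity to conceal continuing protection. However, it is harmless alone and adds only five points to tunicamycin death, a burden shared by both inhibitor groups. Independent toxicity would leave roughly 32% death with ferulic acid, well short of 50%. Nor is a ceiling likely with half the cells still alive.

EX-527 could also act on another target, an error that would not cancel between groups. It inhibits SIRT1 at roughly 0.1 µM in enzyme assays and is much weaker against SIRT2 and SIRT3. Some SIRT2 inhibition is possible at 5 µM, but that partial effect would have to erase the entire benefit, which is considerably less likely than action through SIRT1.

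The result would therefore support the conclusion that ferulic acid's protection requires SIRT1 activity under these conditions, making SIRT1 the pathway to follow up. It would not show that ferulic acid activates SIRT1, since basal activity could be permissive. SIRT1 knockdown would confirm the requirement, and measuring substrate acetylation would address activation.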